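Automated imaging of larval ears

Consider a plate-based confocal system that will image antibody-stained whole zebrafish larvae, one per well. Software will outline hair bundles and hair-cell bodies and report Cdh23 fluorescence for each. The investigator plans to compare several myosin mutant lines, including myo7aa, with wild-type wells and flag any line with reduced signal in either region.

Routine plate staining uses a fluorophore-conjugated secondary, which detects bundle Cdh23 but leaves even wild-type cell bodies at background. The software then compares background with background and overlooks the myo7aa reduction. A biotinylated secondary followed by avidin-biotin-peroxidase complex and fluorescent tyramide makes that pool visible. Any other target would first need both methods compared in wild type, with target-deficient and no-primary controls. For this screen, amplify all wells identically, and flag cell-body losses only on plates whose wild-type wells show specific signal there.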